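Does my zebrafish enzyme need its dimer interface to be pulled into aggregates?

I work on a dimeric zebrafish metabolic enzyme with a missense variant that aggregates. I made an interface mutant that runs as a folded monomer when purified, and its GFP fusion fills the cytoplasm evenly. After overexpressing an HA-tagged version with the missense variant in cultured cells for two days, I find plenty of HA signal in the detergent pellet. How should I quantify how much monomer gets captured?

First find out how much HA-monomer pellets when the missense variant is absent. A monomer that folds well in a tube can become insoluble in cells. Untagged F50E/G51E SOD1 is nearly native when purified, yet after 48 hours of overexpression in HEK293FT cells it is about as insoluble as the ALS mutant A4V. Fluorescent fusions of that human monomer still look soluble, so your GFP images cannot settle the matter. Your enzyme may behave differently, and you can check as follows.

1. Express HA-monomer alone, matching the cells, expression level, harvest time and detergent. Run wild type and the missense variant separately as low and high standards.
2. Blot both fractions, correct for the share of each loaded, and divide pellet signal by supernatant signal.
3. If the monomer's ratio is near wild type, its appearance in the pellet upon co-expression is a usable readout. Otherwise, screen lower expression or other interface substitutions. Neither is a guaranteed fix, and new variants need their dimerization retested.
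4. If the ratio stays high, compare it with and without the missense variant at 24 and 48 hours. Avoid subtracting a fixed background, because each protein can alter the other's solubility. A change shows influence, although two proteins can pellet in separate aggregates.
5. Test association with fluorescent fusions. Release diffusible protein with 0.1% saponin for 30 minutes, fix, and look for monomer retained in the variant's inclusions. Confirm that soluble protein washes out of your cells under these conditions.
6. Express each fusion alone and swap the tags. Treat recruitment seen with only one arrangement as inconclusive.

The first step matters most, because all the HA signal you are calling captured might have pelleted anyway.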